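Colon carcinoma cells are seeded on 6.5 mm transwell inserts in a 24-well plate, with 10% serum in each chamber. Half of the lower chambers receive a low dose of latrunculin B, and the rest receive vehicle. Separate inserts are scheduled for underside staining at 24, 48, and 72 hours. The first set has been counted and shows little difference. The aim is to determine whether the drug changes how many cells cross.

Count the cells in each lower well and add them to those on the underside. The reason follows from a simple balance.

Suppose C cells have crossed and D of them have since detached. The membrane retains U = C − D. Long exposure to serum on both sides favors detachment, and disrupting actin can increase it. If C and D rise equally, U does not move. Recovering crossing therefore requires C = U + D.

Let a be the field area in cm² and m the mean underside count per field. Then U = 0.33m/a.

Pellet the lower medium to find the number of viable floating cells, S. Fix the floor using 70% ethanol, wash gently with PBS twice, and average about eight random 100× fields to get w. Then D = 1.9w/a + S, and staining alone misses the fraction D/(U + D).

This balance assumes no division or death after crossing, so verify viability and repeat with mitomycin C adjusted to arrest growth without toxicity. A larger C does not by itself demonstrate faster movement.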